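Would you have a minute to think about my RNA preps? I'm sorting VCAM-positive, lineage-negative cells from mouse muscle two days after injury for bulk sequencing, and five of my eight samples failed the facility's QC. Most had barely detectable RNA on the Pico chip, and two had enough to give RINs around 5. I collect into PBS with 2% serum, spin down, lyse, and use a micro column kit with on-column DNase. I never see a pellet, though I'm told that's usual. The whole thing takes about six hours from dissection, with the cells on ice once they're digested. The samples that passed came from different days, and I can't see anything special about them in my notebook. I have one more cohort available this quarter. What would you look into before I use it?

My best bet is that you're starting with few cells and losing some at the spin, which would explain the erratic yields. I'd check these in order:

1. Sort directly into RLT Plus with mercaptoethanol, keeping the sorted volume below about a fifth of the total, or into TRIzol LS for larger volumes. Vortex and freeze immediately.
2. Compare sorter counts with yields. Aim for at least 20,000 cells, pooling muscles if necessary. Injury kills satellite cells too, so a TA may give only a few thousand this early. If you inject 50 µl of BaCl2 or cardiotoxin, pilot 10 µl, which spares more, and check for uninjured patches. Volume also affects activation timing, so don't mix volumes in one comparison.
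3. Degradation may explain the RINs, although they're unreliable near the detection limit. Use a viability dye and shorten any waits.

Before using the cohort, split one spare mouse's sort between direct lysis and your current method, extracting some cultured cells alongside. If those also fail, suspect the kit or technique. If yields stay low, request a low-input, random-primed library.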